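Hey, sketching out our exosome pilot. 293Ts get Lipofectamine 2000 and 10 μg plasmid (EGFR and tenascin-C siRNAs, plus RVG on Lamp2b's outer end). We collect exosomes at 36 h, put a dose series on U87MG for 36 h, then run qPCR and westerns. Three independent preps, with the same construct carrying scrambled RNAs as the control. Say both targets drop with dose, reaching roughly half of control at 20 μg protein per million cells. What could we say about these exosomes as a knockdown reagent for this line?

The obvious reading is that your preps deliver working siRNA against both targets, since the drop follows dose across three preps and is measured against scrambled RNA. Could the RVG tag distort that by altering loading or uptake? It sits on the outer surface, away from the cargo, and the control carries it too, so it can't create a sequence-dependent difference. Any effect on delivery is simply part of the potency of the reagent you're testing. So the reading holds: these preps give reproducible, dose-dependent, partial knockdown of EGFR and tenascin-C in U87MG, reaching about 50% at 20 μg per million cells after 36 h.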